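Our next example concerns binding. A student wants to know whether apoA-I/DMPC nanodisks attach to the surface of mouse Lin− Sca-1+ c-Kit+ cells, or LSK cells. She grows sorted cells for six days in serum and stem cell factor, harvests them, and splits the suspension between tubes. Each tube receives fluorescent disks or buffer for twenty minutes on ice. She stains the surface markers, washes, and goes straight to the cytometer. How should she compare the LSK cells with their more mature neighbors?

You may remember that these particles can change a culture. Given several days, even empty disks can increase the total count and the absolute number of LSK cells, with no detectable stabilization of β-catenin. That rests on limited evidence, and you wouldn't predict it from the way HDL suppresses progenitors in fat-fed mice. In a long incubation, it can inflate a cargo's apparent benefit and dilute a label through extra divisions, so you would include empty disks and an early time point.

Now look at when her cells met the disks. All the growing was already finished, and the exposure lasted twenty minutes on ice. The disks had no opportunity to expand anything.

She can therefore read the fluorescence in the usual way. She gates viable single cells, separates LSK cells from the rest, and takes the median fluorescence in each gate. From each median she subtracts that of the same gate in the buffer tube. Then she compares the populations, paired within independent cultures. A higher corrected signal means more bound label per cell.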